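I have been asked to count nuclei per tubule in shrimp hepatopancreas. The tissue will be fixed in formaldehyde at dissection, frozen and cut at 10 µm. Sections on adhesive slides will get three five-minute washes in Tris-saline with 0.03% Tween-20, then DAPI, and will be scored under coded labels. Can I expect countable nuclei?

Observer bias would be most people's concern, and the coded labels remove it.

Freezing followed by detergent gives me pause, because two disruptive steps in succession can pass the useful limit and break up the thing being measured. In nuclear isolations from this very organ, thawing in buffer sets the nuclei loose, and Tween can reduce them to an unusable state. The probable explanation requires unfixed, exposed nuclei that depend on their own fragile structure to stay whole.

I will have none of those. Formaldehyde comes before the freezer, crosslinking the chromatin and surrounding proteins in place. Thawing will not release the nuclei, and extracting some membrane lipid will not disperse them. Dilute Tween washes are routine for fixed sections.

So I expect distinct DAPI-stained nuclei in their normal positions. I will do all three washes as specified, then stain and count.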